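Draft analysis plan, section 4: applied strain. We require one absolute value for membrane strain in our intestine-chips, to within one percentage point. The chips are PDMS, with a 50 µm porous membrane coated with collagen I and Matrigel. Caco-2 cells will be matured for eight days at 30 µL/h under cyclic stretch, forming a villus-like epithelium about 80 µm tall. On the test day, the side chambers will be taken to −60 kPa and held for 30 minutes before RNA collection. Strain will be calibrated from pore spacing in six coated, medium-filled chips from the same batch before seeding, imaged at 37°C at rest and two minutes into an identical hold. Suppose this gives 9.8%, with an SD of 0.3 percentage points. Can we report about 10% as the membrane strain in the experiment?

Pore spacing follows the in-plane displacement of the membrane itself, so it measures the quantity you want. Taking a ratio cancels the magnification, and centre-to-centre distances are insensitive to pores changing shape. With six chips and an SD of 0.3, the 95% confidence interval on the mean is about ±0.3 percentage points. The real question is whether unseeded chips represent the ones you will harvest.

The epithelium is thicker than the membrane, so could it restrain the stretch? Resistance depends on modulus times thickness. Taking a typical 1 MPa for PDMS, the membrane contributes 50 N/m before allowing for pores. Assuming a generous 10 kPa for the cells, 80 µm contributes 0.8 N/m. That is under 2% of the membrane's stiffness, or less than 0.2 percentage points of strain, and the PDMS walls dilute the effect further. The cells may deform unevenly within the villus-like folds, but you are claiming membrane strain.

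Next I would consider time. You image at two minutes and collect at thirty, but cured PDMS at 37°C is far above its glass transition and creeps little under a maintained pressure. Eight days of cycling in medium could alter it slightly, yet strains of this order are mild for the material. Using up your tolerance would take a change in compliance of roughly a tenth, and nothing described points to that. Coating, fluid, temperature, batch and pressure are already matched.

Yes, I would report about 10%, and I am confident that it meets your one-point requirement without further calibration. The plan can read: “Membrane strain at −60 kPa was approximately 10% (mean 9.8%, SD 0.3 percentage points), calibrated from pore spacing in six coated, unseeded chips from the same batch.”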